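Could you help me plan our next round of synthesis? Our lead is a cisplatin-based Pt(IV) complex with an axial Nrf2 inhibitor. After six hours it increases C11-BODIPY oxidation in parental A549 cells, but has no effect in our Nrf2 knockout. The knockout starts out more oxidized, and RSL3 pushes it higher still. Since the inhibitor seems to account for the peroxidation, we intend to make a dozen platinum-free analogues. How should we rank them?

Hold the synthesis until you know that platinum is dispensable. Your complex releases both payloads only when reduced. Deleting Nrf2 can lower SLC7A11 and cystine import, which may slow that reduction, so the knockout could be receiving little active drug. Nrf2 loss could raise the baseline and slow release together, and RSL3 only excludes an assay ceiling.

1. Give both lines vehicle, the lead, free cisplatin, free inhibitor, and cisplatin plus inhibitor at matched doses. Ligand-free Pt(IV) cannot stand in for cisplatin, because it also needs reducing. If cisplatin works in the knockout where the lead fails, suspect uptake or activation.
2. Run the deciding test in both lines at several times, since release may merely be late. Measure total cellular platinum for uptake, and intact complex and freed inhibitor by LC-MS for release.
3. Record peroxidation baselines beside fold changes. Measure absolute glutathione in each line with and without treatment, and calculate depletion as 1 − treated/vehicle. This is context only, because protein cysteines can reduce Pt(IV) in cells.
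4. Labs disagree about whether these drugs need glutathione, so check yours by repeating the uptake and release measurements in parental cells given buthionine sulfoximine.
5. Test Nrf2-overexpressing cells, which probe the target without starving activation. A smaller but persistent response suggests partial dependence.

Similar uptake with lower release means activation is impaired, and the knockout cannot justify dropping platinum. If both match, your result supports Nrf2 dependence, but look at the free inhibitor before committing. If it lowers Nrf2 targets without raising peroxidation, it may be a platinum sensitizer, and you should rank analogues in combination with cisplatin. If it reproduces the lead's effect, ranking them alone is reasonable. For now, report only that the response is absent in the knockout.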